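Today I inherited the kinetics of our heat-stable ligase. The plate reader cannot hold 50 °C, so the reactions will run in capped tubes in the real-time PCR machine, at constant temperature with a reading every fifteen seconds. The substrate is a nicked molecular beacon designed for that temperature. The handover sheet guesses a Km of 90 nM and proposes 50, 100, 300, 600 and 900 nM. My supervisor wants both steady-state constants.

Changing instruments still leaves me relying on a beacon, which may brighten late when concentrated. Three of those five points could read low and shrink my Km and Vmax. I'll move the working series to eight levels spanning 10–225 nM and tolerate missing the plateau. A limit around 300 nM is hardly established for this probe, so the high tubes stay as checks for lag. If their rates drop, I'll measure early product amounts by denaturing gel with quencher-free substrate at 50 °C. Only a matching drop would justify an inhibition term.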